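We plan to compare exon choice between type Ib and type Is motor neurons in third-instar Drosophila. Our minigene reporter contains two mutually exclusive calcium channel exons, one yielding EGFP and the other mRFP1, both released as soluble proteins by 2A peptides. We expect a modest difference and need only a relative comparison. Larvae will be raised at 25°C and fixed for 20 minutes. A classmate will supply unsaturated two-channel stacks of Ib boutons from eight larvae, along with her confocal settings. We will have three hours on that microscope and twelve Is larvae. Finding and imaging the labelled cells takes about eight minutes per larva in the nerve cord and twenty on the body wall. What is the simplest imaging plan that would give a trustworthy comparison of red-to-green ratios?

The nerve cord is tempting because all twelve larvae would take 12 × 8 = 96 minutes, whereas the body wall would take 12 × 20 = 240, beyond your 180. However, you would then be comparing Is cell bodies with Ib boutons, so cell type and compartment would change together.

Soluble reporters should fill the whole neuron, but that does not guarantee the same ratio throughout. Protein reaching the terminals is likely to be older on average, and EGFP and mRFP1 can differ in maturation and turnover. Tissue depth may also attenuate the colours unequally. These are only risks, but either could mimic or hide a modest splicing difference, and your Ib data cannot correct for them.

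Would fewer larvae cost too much? With the Ib group fixed at eight and similar variability, the standard error of the difference scales as √(1/8 + 1/8) = 0.50 for eight Is larvae, against √(1/8 + 1/12) ≈ 0.46 for twelve. That is a small loss. Unequal fluorophore brightness cancels in a relative comparison under matched conditions, and the shared reporter, rearing and fixation should need no further calibration.

Image Is boutons on the body wall in eight larvae, using your classmate's settings and, where possible, the same muscles and segments. This takes 8 × 20 = 160 minutes, leaving 180 − 160 = 20 for setup. Process both sets identically, subtracting background and calculating one red-to-green ratio per larva.

Take two precautions. Confirm that your first stack is unsaturated, and, if she still has a well-preserved Ib slide, reimage a field during setup to check for a shift in channel balance between sessions.

I am confident that this is the sounder comparison and expect it to reveal a consistent shift, although a very small one may remain unresolved with eight larvae per group.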